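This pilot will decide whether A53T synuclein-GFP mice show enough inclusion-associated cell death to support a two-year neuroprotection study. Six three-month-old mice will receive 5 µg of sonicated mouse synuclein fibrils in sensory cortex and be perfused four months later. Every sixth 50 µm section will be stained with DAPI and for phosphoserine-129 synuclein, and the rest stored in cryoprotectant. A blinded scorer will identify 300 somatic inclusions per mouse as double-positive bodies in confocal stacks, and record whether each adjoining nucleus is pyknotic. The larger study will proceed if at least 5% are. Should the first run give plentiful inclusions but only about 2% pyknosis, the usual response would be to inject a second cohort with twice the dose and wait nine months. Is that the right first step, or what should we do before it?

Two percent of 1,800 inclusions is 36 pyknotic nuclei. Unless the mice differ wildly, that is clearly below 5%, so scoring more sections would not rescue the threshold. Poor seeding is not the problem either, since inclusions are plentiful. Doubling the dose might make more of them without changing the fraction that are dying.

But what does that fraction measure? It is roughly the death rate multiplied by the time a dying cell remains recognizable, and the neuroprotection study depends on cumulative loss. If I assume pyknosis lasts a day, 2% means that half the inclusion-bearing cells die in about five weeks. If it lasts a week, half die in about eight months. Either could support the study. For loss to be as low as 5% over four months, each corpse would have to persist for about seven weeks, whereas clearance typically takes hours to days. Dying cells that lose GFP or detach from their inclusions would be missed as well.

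So would any whose inclusion fails to stain for phosphoserine-129, since the scorer needs both signals. How many omissions would change the verdict? At 2%, each mouse contributes six pyknotic cells among 300. Ten overlooked dying cells would make that 16 of 310, just over 5%. A class small enough to escape notice could therefore decide the study.

The arithmetic cannot tell me that such a class exists. That finding comes only from a small amount of experimental work on these mice, in which a small subset of GFP inclusions lacks phosphoserine-129 and often lies beside pyknotic nuclei. The same work shows that most late inclusions are in astrocytes, which far outlive affected neurons and dilute the fraction.

I would postpone the second cohort and rescore the existing sections. The scorer should pick 300 compact, intense somatic GFP inclusions per mouse with the antibody channel hidden, then record pyknosis and phosphoserine-129 separately. I would also stain stored series for NeuN and GFAP, keeping cells that carry neither, so that neurons can be reported apart from astrocytes.

I cannot promise that the corrected figure will reach 5%, and it will still be a snapshot that leaves cumulative loss unmeasured. But it uses tissue already in hand, and the threshold should be applied to that count.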